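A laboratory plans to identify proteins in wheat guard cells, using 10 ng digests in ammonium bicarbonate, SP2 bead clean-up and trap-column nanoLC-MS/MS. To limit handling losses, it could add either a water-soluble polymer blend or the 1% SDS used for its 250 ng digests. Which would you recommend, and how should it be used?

**Model answer:** Either additive would vastly outweigh the analyte. When removal is incomplete, accompanying substances can blunt detection, as the preservative thimerosal lowers the signal in a vaccine antibody assay, possibly by damaging its reagents.

Which additive does harm must be known from experience. SDS tolerance falls with peptide input: 5% is acceptable at 250 ng, but 1% at 10 ng cuts identifications by about three quarters, probably through retained detergent. Many guard cell proteins would be overlooked.

I recommend the blend, provided it is polyethylene glycol, whose benefit at 0.01–0.1% can exceed the losses from clean-up. Combine equal parts of sizes 200, 400, 600, 3000, 4000 and 8000 at 2% in total, and add 0.75 µL to 14.25 µL of digest before binding to the beads.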